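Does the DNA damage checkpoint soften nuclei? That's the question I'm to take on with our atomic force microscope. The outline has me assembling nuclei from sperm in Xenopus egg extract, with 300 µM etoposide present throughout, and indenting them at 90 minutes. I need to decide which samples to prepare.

Most people would simply compare treated and untreated nuclei. But in Xenopus extract, this treatment restricts nuclear growth and lowers chromatin-bound Cdc7 kinase, which checkpoint inhibition fails to restore. If stunting alters stiffness, I'd wrongly blame signaling. With results mixed across labs, I'll test drug and solvent at 0 and 30 minutes, with and without the checkpoint blocker caffeine (5 mM), recording size, stiffness, Cdc7 and a checkpoint marker. Should only early treatment cause the defects, I'll dose at 30 minutes, as long as the checkpoint still fires.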